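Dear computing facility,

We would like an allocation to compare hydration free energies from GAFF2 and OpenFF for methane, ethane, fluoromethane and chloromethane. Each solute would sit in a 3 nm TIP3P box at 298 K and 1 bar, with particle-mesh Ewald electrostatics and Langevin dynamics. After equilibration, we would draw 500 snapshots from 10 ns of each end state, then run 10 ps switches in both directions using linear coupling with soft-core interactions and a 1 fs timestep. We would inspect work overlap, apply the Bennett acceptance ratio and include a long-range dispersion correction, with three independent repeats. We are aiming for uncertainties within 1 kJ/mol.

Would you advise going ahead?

The feature most worth examining is the 10 ps switching time, since fast switches dissipate work and can separate the forward and reverse distributions. These solutes are small, neutral and nearly rigid, however, and water rearranges around them within a few picoseconds. Dissipation of roughly a few kT or less is plausible, for which 500 switches each way should give uncertainties of roughly a few tenths of a kJ/mol. Snapshots 20 ps apart should be largely independent, and the overlap inspection would expose trouble.

Coupling charges and repulsion together can let water approach a poorly shielded charge. Here the partial charges are modest and soft-core interactions remove the endpoint singularity. The Langevin thermostat adds friction and exchanges heat during switching, but the work relation underlying the Bennett estimator remains valid under these dynamics. It also keeps the decoupled molecule properly thermalized, which deterministic thermostats can fail to do.

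Particle-mesh Ewald introduces periodic images, yet no net charge changes, and interactions between such small dipoles across 3 nm of water are negligible. The box comfortably accommodates ordinary cutoffs, while the dispersion correction recovers the attraction lost beyond them. A 1 fs timestep is conservative with rigid water, and ethane's rotation only connects equivalent conformations.

Fixed atomic charges describe halogen polarization and chlorine's uneven charge distribution imperfectly. That could cause disagreement with experiment, but it belongs to the force fields being compared. Similarly, both may use closely related charges and give nearly identical answers for some solutes, which would be a legitimate result.

The risk of missing the 1 kJ/mol target appears low, and the cost is modest, at roughly 720 ns in total before equilibration. The calculation can go ahead as planned with high confidence.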